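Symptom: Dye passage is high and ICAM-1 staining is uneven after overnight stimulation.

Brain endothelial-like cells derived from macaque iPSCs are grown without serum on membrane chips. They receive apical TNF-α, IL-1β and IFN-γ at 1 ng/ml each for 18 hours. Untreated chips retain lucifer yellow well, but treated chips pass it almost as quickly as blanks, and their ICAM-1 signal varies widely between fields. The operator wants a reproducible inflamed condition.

Such readings can arise when cells detach, so that dye crosses uncovered membrane and some imaging fields contain few cells. In serum-free human EECM-BMEC-like cultures, about 10 pg/ml of each cytokine activates overnight, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml removes cells. A customary 1 ng/ml may therefore be a hundredfold too high. These guide values come from a single human line and platform, and the reason for the sensitivity is untested, so establish the macaque range directly.

1. Repeat the stimulation at 0, 1, 10, 25, 50 and 100 pg/ml per cytokine. Hold the medium, duration and dosed side constant. Extend the series only if the cells remain intact and unresponsive.
2. Before assaying or fixing, scan the full live membrane by phase contrast. Record gaps as smaller or larger than one cell. Holes seen now cannot be blamed on staining.
3. Collect lucifer yellow after one hour and calculate Ps = Ct·V/(Ci·t·A). Here Ct and Ci are the collected and input concentrations, V is collected volume in cm³, t is minutes and A is membrane area in cm². Obtain Pm from coated chips without cells, then apply 1/Pe = 1/Ps − 1/Pm.
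4. Grade Pe, in units of 10⁻³ cm/min, as tight up to 0.6, leaky up to 1.5 and disrupted beyond that. These cutoffs assume untreated values near 0.4, so check yours. List any chips too damaged to measure, because excluding them hides injury.
5. Express ICAM-1 relative to same-day controls, and count nuclei in the same fields.
6. Adopt a dose that increases ICAM-1 while keeping the membrane covered. The first candidate is 10 pg/ml, or about 25 pg/ml if barrier failure is the subject.

Do not rely on added pericytes to protect the barrier. Repeat the titration after changing the line, adding serum or flow, or switching to one cytokine.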